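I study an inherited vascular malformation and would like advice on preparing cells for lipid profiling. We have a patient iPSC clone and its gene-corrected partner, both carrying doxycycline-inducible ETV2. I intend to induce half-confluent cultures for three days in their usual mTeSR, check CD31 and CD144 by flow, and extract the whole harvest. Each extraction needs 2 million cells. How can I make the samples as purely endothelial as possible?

Replace the mTeSR with plain, insulin-free DMEM/F12 for the whole induction. In mTeSR, roughly a fifth of the cells may remain unconverted, and their lipids would enter your extracts. Advanced DMEM/F12 is likely to be much worse. Leave out ITS and standard B-27 as well, because their insulin lowers purity.

Start denser, too. Seed about 2 million single cells per well of a Matrigel-coated six-well plate in mTeSR with 10 µM Y-27632. After 24 hours, confirm near confluence, rinse, and add the plain medium with 1 µg/mL doxycycline, without serum or growth factors. Renew it on both following days and collect with Accutase at 72 hours.

Stain an aliquot of every harvest, looking for over 95% double-positive cells. You will recover fewer cells than you seeded, so plate several wells per extraction and refine that number from your counts.

These conditions are established in few lines, and your mutation could affect conversion. Try 1, 2 and 3 million cells per well for both clones over three independent runs before committing samples.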